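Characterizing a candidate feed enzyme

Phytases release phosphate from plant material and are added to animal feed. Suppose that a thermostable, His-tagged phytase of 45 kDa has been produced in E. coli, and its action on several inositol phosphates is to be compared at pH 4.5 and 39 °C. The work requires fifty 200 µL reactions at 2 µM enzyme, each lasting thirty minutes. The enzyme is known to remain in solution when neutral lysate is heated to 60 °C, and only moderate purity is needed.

Heating the lysate is an attractive way to remove host protein, but it establishes nothing about solubility at pH 4.5. A heat-enriched preparation can largely precipitate when acidified, so that usable substrates seem to be rejected. An unheated metal-affinity purification is the safer starting point.

1. Calculate the requirement as mg = µM × mL × kDa / 1000. Here, 2 × 10 × 45 / 1000 gives 0.9 mg. Allow extra for losses and checks, and size the culture from a trial of expression.
2. Lyse the cells for an hour at 37 °C in 0.1 M Tris pH 8.0 containing 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Bind the enzyme to a little cobalt or nickel resin and wash with neutral buffer.
4. Elute in a small volume at pH 7.4, because acidic elution can lower recovery. Use about 240 mM imidazole in a phosphate-free buffer, since phosphate is the product being measured. Desalt, or confirm that imidazole does not affect detection. EDTA at 25 mM is an alternative, but it carries stripped metal into the eluate and is unsuitable for enzymes needing chelatable metals.
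5. Keep the stock neutral and acidify only when assembling reactions. Measure the final pH, because the stock contributes its own buffer.
6. Before using the batch, hold an aliquot at 2 µM, pH 4.5 and 39 °C for thirty minutes. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm phosphate release from phytate. A gel or concentration reading taken before acidification cannot replace this step.

The case against heating rests on a single, unrelated enzyme, and the cause is unproven. Heat may subtly damage the protein, or residual host proteins and nucleic acids may aggregate with it in acid. Heat enrichment remains reasonable for this phytase if a small heated sample passes step 6.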